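# Wholemount in situ hybridization underestimates cone densities

When you map opsins in retinal wholemounts by fluorescent in situ hybridization (FISH), you might expect counts of labelled cells to match morphological counts of the same cone type. Although some retinas roughly agree, FISH generally gives lower densities than counts in fixed, unhybridized retinas, and its maps vary more between animals. The evidence is a qualitative comparison of maps, so the size of the shortfall isn't established. This holds for the anemonefish Amphiprion akindynos, which has a regular cone mosaic. Whether it extends to other species or gentler protocols isn't established, so check before trusting FISH densities there.

Hybridized retinas can show under-labelled regions. One guess is that processing removes photoreceptors, but the cones could instead remain in place and go undetected because of uneven probe penetration, RNA degradation or image processing.

Whichever cause is right, when an opsin fills a recognizable cone type, use FISH to establish that identity and take densities from morphological counts in fixed, unhybridized retinas. This requires extra retinas, but gives higher densities and more consistent maps. In this anemonefish, SWS1 labels all single cones, and RH2A and RH2B label opposite members of nearly every double cone, so single and double cone maps serve for those opsins.

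When an opsin occupies only a subset of a cone type, morphology cannot pick out its cells, and mapping the label directly is still the place to start. FISH shows, for example, that SWS2B is consistently confined to some single cones in a small temporal area of the anemonefish retina. Map several animals, plotting individual cells if they are very rare. A pattern that recurs between animals is more likely to be real, although it does not confirm the absolute densities.

If you need those densities, first hybridize one eye and keep the fellow eye unhybridized. Count cones in brightfield and fluorescence in the same FISH fields, using a probe that fills the cone type and including both well and poorly labelled regions. Compare these counts with matching fields in the fellow eye, allowing for shrinkage. A brightfield deficit points to cell loss, so rely on the unhybridized eye. A deficit only in fluorescence points to failed detection, so improve the labelling or count whole cone types in brightfield.

If a shortfall remains, the first thing to try for a subset opsin is multiplying the local morphological density by the fraction of that cone type labelled in a matching, well-labelled field, although the accuracy of this correction isn't established. If the counts agree, use that probe's FISH densities directly.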